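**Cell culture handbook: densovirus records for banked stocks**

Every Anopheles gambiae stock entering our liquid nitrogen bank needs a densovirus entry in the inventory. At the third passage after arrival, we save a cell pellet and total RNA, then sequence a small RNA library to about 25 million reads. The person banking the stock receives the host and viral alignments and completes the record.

1. **Enter "undetermined" if viral reads are absent.** An infected stock can lack viral small RNAs even when another of its line has plenty. The frequency of such misses is unknown, and neither normal growth nor good library quality excludes one.
2. **Test every stock by RT-PCR.** This step decides the entry because it does not depend on host silencing. Use random-primed cDNA, two viral amplicons, a ribosomal protein gene, and positive and water controls.
3. **Compare untreated, DNase-treated and RNase-treated aliquots.** Densoviral DNA can contaminate RNA preparations. DNase-resistant signal requiring reverse transcriptase indicates transcripts, whereas RNase-resistant signal indicates DNA.
4. **Plot any viral reads by position and strand, separating 18–23 nt from 24–32 nt.** A 21-nt peak on both strands suggests double-stranded RNA processing. Localized antisense piRNAs may reflect an integrated fragment.
5. **Require both amplicons to agree.** Integrated fragments can amplify too, so test outside the piRNA-producing segment if you suspect one.
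6. **Log infection and small RNA response separately.** They can differ, and confirmed PCR positives take precedence. Only a controlled negative earns "virus not detected."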